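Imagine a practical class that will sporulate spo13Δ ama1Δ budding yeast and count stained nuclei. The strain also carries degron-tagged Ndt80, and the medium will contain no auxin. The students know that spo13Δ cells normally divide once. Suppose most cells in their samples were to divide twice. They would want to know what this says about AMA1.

**1. How would those second divisions arise?**

They depend on the tag, which lowers Ndt80 about tenfold even without auxin or TIR1. It rescues about half of spo13Δ cells and most double mutants.

**2. Would a healthy tagged wild type be a sufficient control?**

No, because otherwise normal cells barely respond. Score both mutants with and without the tag, and compare stage-matched protein levels using an Ndt80 antibody.

**3. What should the class conclude?**

Both untagged mutants divide once, so deleting AMA1 only enhances a rescue that requires the tag.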